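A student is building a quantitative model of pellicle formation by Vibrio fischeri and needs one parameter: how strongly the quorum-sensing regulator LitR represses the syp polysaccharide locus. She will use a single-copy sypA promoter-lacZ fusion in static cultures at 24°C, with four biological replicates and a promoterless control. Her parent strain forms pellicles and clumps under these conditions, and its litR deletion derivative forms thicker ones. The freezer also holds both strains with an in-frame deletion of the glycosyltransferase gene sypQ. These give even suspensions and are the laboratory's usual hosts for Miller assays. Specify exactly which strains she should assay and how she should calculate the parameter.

The sypQ deletions are tempting because Miller units divide by optical density, which clumps make unreliable. If aggregation hid half the biomass in the litR mutant and a quarter in the parent, it could create an apparent 1.5-fold effect. But I can fix that denominator without changing strains, so the question is whether removing the polysaccharide preserves the regulation she wants to measure.

Oxygen takes roughly half a day to diffuse through a centimeter of still water, while a dense culture can consume its dissolved supply in minutes. Cells held in a surface pellicle therefore live quite differently from suspended ones. Packing also raises local cell density, plausibly a hundredfold, favoring the autoinducer accumulation that controls LitR. Deleting sypQ removes that structure and may also disturb the envelope by interrupting polysaccharide assembly. These effects need not cancel in a ratio, since the two original strains build different pellicles. I see a real risk that the convenient pair would understate or otherwise distort repression, although I cannot be sure of the direction.

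The remaining concerns look small. A single-copy fusion avoids plasmid dosage effects, the promoterless control handles background, and four replicates with 20% scatter should resolve a twofold difference.

She should assay the pellicle-forming parent and its litR deletion derivative, both with sypQ intact, each carrying the fusion or the promoterless control. At one matched time during pellicle formation, she should harvest each entire culture, including pellicle and clumps, and lyse it thoroughly. She should then express the initial ONPG hydrolysis rate per milligram of total protein instead of per optical density.

After subtracting each strain's promoterless activity, she should divide the mutant's specific activity by the parent's. The geometric mean of the four replicate ratios, with a confidence interval calculated on the log scale, is the effective fold repression for her model.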